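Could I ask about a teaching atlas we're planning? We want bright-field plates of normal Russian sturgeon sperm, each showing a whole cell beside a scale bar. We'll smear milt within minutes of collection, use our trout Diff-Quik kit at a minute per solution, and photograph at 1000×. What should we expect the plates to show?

Most people would ask about deterioration in storage, but milt smeared within minutes has had little time for that. My concern is that a preparation meant for one animal will define normal shape in another. A stain can alter a cell while colouring it, and lengthening the exposure to reveal a faint part can deform a part that was already visible.

Here the faint part is the tail, and the head pays for it. Expect markedly swollen heads with faint tails. Your readers would learn an artefact as normal, and might later call healthy heads too narrow.

Diff-Quik swells Russian sturgeon sperm heads despite fixation, for reasons unknown, and so does plain eosin. No tested timing gives both an unswollen head and a clear tail, so make the plates with Spermac. Fix the smears for 5 minutes in the kit's fixative and dry them at 37 °C for 15 minutes. Give them 1 minute each in A, B and C, washing in tap water after each, and air-dry. Both parts should show, with dimensions close to electron microscopy values. Before choosing cells to print, check that the heads are slender and about 8 µm long, including the acrosome.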